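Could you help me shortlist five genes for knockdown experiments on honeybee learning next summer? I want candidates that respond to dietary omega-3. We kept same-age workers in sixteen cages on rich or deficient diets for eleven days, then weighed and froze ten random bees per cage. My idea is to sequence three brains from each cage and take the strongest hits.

A quick shortlist could have you spending next summer on maturation genes unrelated to diet. Equally old caged workers split into nurse-like and forager-like states, and chance imbalance can dominate your ranking.

Before choosing brains, measure every bee's cuticular hydrocarbons by gas chromatography–mass spectrometry of hexane extracts from unwashed, gutted abdomens. Cluster these alongside hive nurses and foragers, checking that forager-like bees weigh less and have smaller hypopharyngeal glands. Sequence state-balanced groups and rank diet effects adjusted for state. Should diet change the forager share, sample randomly and present rankings with and without adjustment.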